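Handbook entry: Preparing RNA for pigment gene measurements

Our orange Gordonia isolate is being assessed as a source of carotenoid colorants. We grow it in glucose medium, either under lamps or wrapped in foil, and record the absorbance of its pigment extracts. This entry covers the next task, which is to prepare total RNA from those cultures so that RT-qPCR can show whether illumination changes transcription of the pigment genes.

1. Drain a pellet of about 10 mg completely, so that medium does not dilute the enzyme.
2. Digest it in 100 µL of 40 mg/mL lysozyme for one hour at 37 °C. The waxy wall can survive mild doses, while steel beads mostly give broken RNA or none. Detergent is unnecessary.
3. Add kit lysis buffer and purify on a silica column, because TRIzol after this digestion generally fails to give intact RNA.
4. Check small lighting effects against cells stabilized at harvest, because transcript drift during that hour is unknown.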